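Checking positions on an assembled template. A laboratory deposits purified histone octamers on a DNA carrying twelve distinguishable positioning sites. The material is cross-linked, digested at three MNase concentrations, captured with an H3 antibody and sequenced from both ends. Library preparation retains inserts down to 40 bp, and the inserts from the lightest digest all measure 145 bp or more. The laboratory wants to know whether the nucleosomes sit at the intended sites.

The usual approach maps the midpoints of nucleosome-sized fragments, and its flaw is that it overlooks any particle the enzyme has already cut internally. In cellular chromatin, this happens to fragile promoter nucleosomes even in a very light digest. They must then be sought among that digest's fragments under 140 bp, normalized to their own total, and shown to fade at higher doses.

Here the lightest digest contains no such fragments, although the library would have retained them. There is no short population for a size filter to discard or for intact particles to swamp, and the ordinary analysis is appropriate.

Align the pairs to the template, select inserts of 140–200 bp, and scale each sample to counts per million. Plot the midpoints, call peaks, and measure the distance from each peak to the center of its intended site. Compare positions across concentrations, bearing in mind that residual linker DNA broadens peaks in lighter digests. Peaks that consistently coincide with the sites indicate correct positioning, although their heights do not give absolute occupancy.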